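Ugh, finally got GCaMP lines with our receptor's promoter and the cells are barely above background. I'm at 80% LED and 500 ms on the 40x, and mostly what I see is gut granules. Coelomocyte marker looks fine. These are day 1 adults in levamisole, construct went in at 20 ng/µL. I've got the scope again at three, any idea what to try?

My best bet is that resting GCaMP is simply dim, made worse by a modest receptor promoter. It is meant to be nearly dark at low calcium, so the lines may be usable. At three, find out whether the cells brighten when calcium goes up.

Bring a known stimulus if you have one. Otherwise, nick a few worms near the cells in saline containing 1 to 2 mM calcium and watch immediately, since damaged cells usually flare. Mount some without levamisole, which can alter activity, using 10% agarose pads with 0.1 µm polystyrene beads. Include L4s for their lower gut background, every line you have, and marker-negative siblings for comparison.

Find the cells by transmitted light, choose animals where they lie near the coverslip, and close the field diaphragm to exclude the gut. Use the highest NA objective available and 2x2 binning, starting around 20 to 30% LED and 200 ms. More light raises the granules too and bleaches your cells. Check that the emission filter is a bandpass, around 525/50, because a longpass lets in much more gut signal. Granules usually show in the red channel as well, while GCaMP won't.

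If the cells brighten clearly, keep the best line and try your experiment. If they stay faint, expression is probably too low, as the coelomocyte marker only tells you the array is there. Reinject at 50 to 100 ng/µL, ideally with an SL2-linked red protein for finding cells and correcting motion. GCaMP7b has a brighter baseline, and a worm-optimized version with introns helps.

If the red is weak too, the promoter is the limit. Include more upstream sequence and the first intron, or amplify it with cGAL. If the receptor's pattern came from a full genomic reporter, any of its introns could hold a missing enhancer, so try co-injecting them as PCR fragments at 2 to 6 ng/µL each.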